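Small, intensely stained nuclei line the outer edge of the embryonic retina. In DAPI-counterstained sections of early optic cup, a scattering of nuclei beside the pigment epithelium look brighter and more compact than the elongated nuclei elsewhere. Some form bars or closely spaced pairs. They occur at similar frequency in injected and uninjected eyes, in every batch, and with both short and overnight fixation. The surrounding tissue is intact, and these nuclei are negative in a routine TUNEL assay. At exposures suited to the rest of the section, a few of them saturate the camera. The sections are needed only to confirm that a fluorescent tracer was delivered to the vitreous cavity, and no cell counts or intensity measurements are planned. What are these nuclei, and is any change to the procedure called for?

These are normal mitotic figures, and no change is needed. Retinal progenitor nuclei move to the apical surface, beside the pigment epithelium, to divide, and their condensed chromosomes look bright and compact with DAPI.

- The bars are metaphase plates seen edge on, and the pairs are chromosome sets separating in anaphase or telophase.
- Their similar frequency across eyes, batches and fixation times shows that they are unrelated to the injection or processing.
- Their position, the intact tissue and the negative TUNEL all fit division rather than cell death.

A few saturated nuclei do not matter when DAPI serves only to show the anatomy. Keep the exposure that suits the rest of the section, and confirm delivery in the tracer channel, using an uninjected eye at the same settings as your autofluorescence reference.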